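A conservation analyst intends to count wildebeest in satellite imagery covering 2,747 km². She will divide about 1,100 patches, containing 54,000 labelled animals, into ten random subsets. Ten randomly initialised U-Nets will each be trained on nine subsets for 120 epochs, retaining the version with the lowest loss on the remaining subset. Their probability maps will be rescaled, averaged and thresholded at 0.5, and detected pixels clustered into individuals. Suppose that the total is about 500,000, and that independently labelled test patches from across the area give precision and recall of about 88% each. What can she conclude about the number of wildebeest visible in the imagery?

One thing to consider is whether another training run would give her a very different total. Individual networks do vary with initialisation and training subset, particularly on faint animals near the threshold. Averaging ten reduces the independent part of that variation roughly threefold, however, and the independent test measures the very ensemble that produced her count. An unlucky run large enough to distort the total would show up as an imbalance between precision and recall.

You might also ask whether the test patches represent the whole scene, since false detections over empty ground could accumulate. It would take about 18 extra per km², beyond those already measured, to inflate the total by 10%. With patches drawn from across the area, there is no particular reason to expect that.

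She can conclude that about 500,000 wildebeest are visible in the imagery. Roughly 440,000 detections are correct, and about 60,000 false detections are offset by about 60,000 missed animals, so the correction factor of precision divided by recall is close to one. She can obtain an interval by resampling the test patches. The figure refers to animals that annotators could recognise as wildebeest, and excludes those hidden or outside the images.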